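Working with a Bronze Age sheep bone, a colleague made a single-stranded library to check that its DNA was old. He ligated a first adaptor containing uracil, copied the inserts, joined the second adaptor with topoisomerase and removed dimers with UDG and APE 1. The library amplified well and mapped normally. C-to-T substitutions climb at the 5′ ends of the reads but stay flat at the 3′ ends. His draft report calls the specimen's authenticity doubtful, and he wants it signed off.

The telling detail is that UDG was added before fill-in. Topoisomerase attaches the second adaptor to the original strand, so the copy is still incomplete when UDG attacks that strand's deaminated cytosines. Such libraries can lose their 3′ rise yet amplify and map normally. Why the 5′ rise survives is unknown. He should suspect the preparation before the bone and rebuild from the same extract.

The essential change is to swap the adaptor's uracil for dSpacer, a stable abasic analogue, and drop both enzymes. The adaptor should be short, 5′-phosphorylated and HPLC-purified. He should ligate it, copy with Taq, add the second adaptor and purify. He should then hold the PCR mix at 72°C for five minutes before denaturing, and amplify with a uracil-tolerant polymerase. A blank will confirm dimer suppression without APE 1, and diluted inputs will reveal where it weakens.

This behaviour is documented for only one protocol, so the report should await shallow sequencing of the remake. Authentic DNA should show C-to-T rising at both ends.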